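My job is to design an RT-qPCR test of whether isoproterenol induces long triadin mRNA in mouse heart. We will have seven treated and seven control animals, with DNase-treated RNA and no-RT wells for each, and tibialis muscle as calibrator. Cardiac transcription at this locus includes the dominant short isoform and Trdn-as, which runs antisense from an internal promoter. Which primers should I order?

Genomic DNA is the usual worry with a scarce target, but the DNase and no-RT wells cover that. I'm less comfortable about picking a sequence because it looks unique among known transcripts. Anything missing from that catalogue but bearing the sequence would be scored as my target. Listeria typing suffers this way: some strains of other serotypes give the PCR bands assigned to 1/2b, and repeating the test only repeats the overcount.

My misleading band would come from the far 3′ exons. In mouse heart, the Trdn-as promoter also sends out a sense RNA, whose unannotated first exon is spliced onto them. With that raising the control signal, I could dismiss a substantial induction as slight.

My forward primer therefore belongs upstream of the internal promoter. I'll map that promoter and the cardiac terminal exon first, as exon numbers differ between annotations. Then I'll order a splice-dependent pair running from the last shared sequence, around exon 8, into skeletal-specific exons 9–10. Since it can also detect the intermediate TRISK51, I'll follow any rise with long-range PCR before calling it TRISK95.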